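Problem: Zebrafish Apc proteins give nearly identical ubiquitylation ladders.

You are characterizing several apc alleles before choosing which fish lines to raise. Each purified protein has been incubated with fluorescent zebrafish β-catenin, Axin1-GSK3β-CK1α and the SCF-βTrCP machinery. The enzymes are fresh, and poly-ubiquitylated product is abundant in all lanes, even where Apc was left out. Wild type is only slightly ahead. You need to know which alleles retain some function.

Likely cause: Phosphorylation is running too fast to depend much on Apc. The Axin1-kinase complex handles a large share of the substrate by itself, squeezing all the alleles into the narrow range that remains.

Remedy: Make the whole comparison under partial GSK3 inhibition. Apc accelerates phosphorylation, so reactions containing it withstand the slowdown better. A modest advantage can grow to something like sixfold.

1. Mix 1 µM phosphatase-treated fluorescent β-catenin, 150 nM Axin1-kinase complex, 100 nM neddylated SCF-βTrCP, E1, UBCH5 and ubiquitin. Add 200 nM wild-type Apc or buffer.
2. Add CHIR-99021 across 0 to 20 µM, keeping DMSO equal. Then start with 5 mM ATP and sample at 15, 30 and 60 minutes.
3. Measure f, the share of each lane's β-catenin fluorescence lying above the mono- and di-ubiquitylated species. Counting only long chains can penalize Apc, which shortens them. Avoid the ubiquitin channel, which includes free chains and modified Apc.
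4. Select the dose and time with the highest f(wild type)/f(no Apc), provided the denominator is measurable and substrate remains. About 5 µM and 30 minutes is a first guess, thinly supported and unconfirmed for zebrafish. Retitrate whenever kinase or ATP levels change, since the inhibitor competes with ATP.
5. Assay all alleles, wild type and the no-Apc reference at that single condition in three independent experiments. Calculate [f(allele) − f(no Apc)]/[f(wild type) − f(no Apc)].
6. For a negative control, omit the Axin1-kinase complex or substitute kinase-dead GSK3β. A few micromolar inhibitor will not shut the reaction down.
7. Verify by phosphodegron immunoblot that phosphorylation parallels ubiquitylation, and recheck the order at 60 minutes.

Expect broad activity classes. An allele that scores normally could still fail in fish if its defect involves factors missing from the tube.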